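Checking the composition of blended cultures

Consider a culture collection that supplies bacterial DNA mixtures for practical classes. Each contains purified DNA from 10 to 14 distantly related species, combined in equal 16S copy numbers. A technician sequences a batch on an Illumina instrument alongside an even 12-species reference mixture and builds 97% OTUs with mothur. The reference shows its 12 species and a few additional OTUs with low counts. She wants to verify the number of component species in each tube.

Tables like this arise from two sources. The DNA deliberately added produces large counts, while amplification errors, chimeras and stray reads from other libraries usually produce small ones. In a natural community, many real organisms also produce small counts. A threshold raised until an even reference looks correct can then discard much real diversity, which is why such samples are filtered mildly.

Here, every tube was assembled in the same way as the reference. Each component makes up roughly 7 to 10% of the template, so even with some amplification bias there are no rare components to protect. The reference also has only a few extras, giving no reason to replace the pipeline.

The technician can therefore calibrate directly. She converts counts to proportions within each sample and sets the threshold just above the largest extra OTU in the reference. After confirming that all 12 expected species lie comfortably above it, she applies it to every tube. She then counts the surviving OTUs and checks their identities against the preparation records.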